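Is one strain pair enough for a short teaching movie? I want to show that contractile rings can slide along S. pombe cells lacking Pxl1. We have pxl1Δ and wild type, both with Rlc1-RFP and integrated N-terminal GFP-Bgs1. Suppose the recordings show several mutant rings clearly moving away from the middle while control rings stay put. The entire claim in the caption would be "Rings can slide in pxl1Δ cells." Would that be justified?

Yes, recordings like those would justify it.

Your strains would need more thought if you were reporting how often rings slide, how far they go or how much Pxl1 contributes to septation. GFP-Bgs1 partially suppresses the sliding and septation defects of pxl1Δ, so those quantities should come from cells with untagged Bgs1.

Your caption says only that sliding can happen. Some rings still slide in the tagged mutant, and a background that makes the defect milder does not undermine a clear example of it. You have no need to build another strain pair for this movie.

Film mutant and control under the same conditions. A frame every three minutes at 28°C is a workable choice. Begin before the septum becomes visible, because that is when sliding stops. Follow the Rlc1-RFP ring relative to the cell tips, so that stage drift or a shifting cell cannot pass for ring movement. Show the two strains side by side with a scale bar and time stamps, list their full genotypes as usual, and keep the caption as written.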